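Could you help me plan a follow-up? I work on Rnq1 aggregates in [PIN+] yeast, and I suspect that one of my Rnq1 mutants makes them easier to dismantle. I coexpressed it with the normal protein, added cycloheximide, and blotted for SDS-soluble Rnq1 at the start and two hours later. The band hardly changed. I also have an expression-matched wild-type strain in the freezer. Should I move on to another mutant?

Keep it for now. Aggregates can keep capturing monomer after translation stops, so your steady band could hide release that cancels a normal decline. Run both strains in cycloheximide, with and without 3 mM guanidine hydrochloride to inhibit Hsp104, using at least five replicates. Calculate R = soluble after / soluble before. Infer enhanced release if the mutant's R significantly exceeds wild type's, even without exceeding 1, and guanidine significantly lowers it, restoring the decline. The evidence for this approach comes from Sup35, so check whether wild-type Rnq1 actually falls and how guanidine affects it.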